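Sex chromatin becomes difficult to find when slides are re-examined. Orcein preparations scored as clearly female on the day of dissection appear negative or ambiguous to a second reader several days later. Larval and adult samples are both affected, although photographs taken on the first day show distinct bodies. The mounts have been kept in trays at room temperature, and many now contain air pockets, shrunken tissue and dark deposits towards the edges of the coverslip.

The mounts are almost certainly drying out. Orcein squashes are temporary, and as the acetic acid evaporates, air enters, the tissue shrinks and dye precipitates. The photographs support the original scores, so deteriorated slides should not overturn them.

Score and photograph new preparations on the day, including several nuclei from apparent males. If a second reading must wait, seal the coverslip immediately with rubber cement or nail varnish and store the slide flat in a closed box at 4 °C. Staining and mounting in lacto-aceto-orcein also helps, because lactic acid dries slowly. Well-sealed mounts usually last for days to weeks.

Continued staining can also darken the nucleus until the body is hidden. If this happens in slides that are still wet, mount in dye-free lactic and acetic acid. To exclude a difference between readers, have both score the same coded fresh slides, then compare sealed and unsealed mounts from one female after five days.

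For a permanent record, freeze the squash on dry ice, flick off the coverslip, dehydrate briefly in 95% and absolute ethanol, and mount in Euparal. Running 45% acetic acid under the old coverslips may rescue a few, but badly shrunken tissue is unlikely to recover.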